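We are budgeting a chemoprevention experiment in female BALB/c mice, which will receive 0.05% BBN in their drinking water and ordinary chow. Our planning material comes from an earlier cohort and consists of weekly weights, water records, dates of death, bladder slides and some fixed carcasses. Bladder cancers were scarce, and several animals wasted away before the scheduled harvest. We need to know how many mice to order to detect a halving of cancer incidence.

Base the calculation on carcinoma of the renal pelvis and ureter, and section those sites in your stored carcasses first. In BALB/c females on this regimen, invasive upper tract urothelial carcinoma is the likeliest cause of wasting and early death. Close to nine in ten evaluable mice have it by 17–20 weeks, while a fifth or fewer have bladder cancer. Bladder slides therefore give the wrong baseline and make cancer deaths look like toxicity. The design follows from that.

1. Site depends on strain and sex. If the drug must be tested against bladder cancer, order C57BL/6 males instead.

2. Site also depends on food, so fix and record one chow. A purified, alanine-free diet can suppress upper tract cancer while bladder cancer still develops, although the responsible ingredient is unknown.

3. Invasion can begin by week eight. Track weight, hunching and hematuria from the first month, and finish near week 17.

4. Tumors are often one-sided and can be inconspicuous. Section both renal pelves, both entire ureters and the bladder, including those of mice found dead. Use untreated controls, because the opposite side also carries DNA damage.

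5. Report each site separately. Adding the sides counts bilateral cases twice, so upper tract cases are U = left + right − bilateral. With E mice examined and D unexamined deaths, incidence is U/E, bounded by U/(E + D) and (U + D)/(E + D).

6. Run a two-proportion power calculation for p versus p/2 across those bounds. Divide the required group size by the fraction you expect to evaluate. Allowing for the loss of about a third means ordering 1.5 times as many.

These expectations rest on limited evidence and may not hold at other doses or durations. Pilot your supplier and chow, and confirm that declining mice drank normally and have invasive upper tract tumors. Otherwise, investigate other causes.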